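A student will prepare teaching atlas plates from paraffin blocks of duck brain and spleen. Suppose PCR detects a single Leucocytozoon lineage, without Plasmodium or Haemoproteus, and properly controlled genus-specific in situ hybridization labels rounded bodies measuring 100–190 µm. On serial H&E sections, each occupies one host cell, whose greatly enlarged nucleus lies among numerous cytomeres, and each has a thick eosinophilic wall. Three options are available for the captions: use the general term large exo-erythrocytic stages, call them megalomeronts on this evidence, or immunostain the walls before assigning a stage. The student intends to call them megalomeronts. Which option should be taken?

Bodies of 100–190 µm are far larger than the ordinary hepatic meronts of Leucocytozoon, and brain and spleen are expected sites for megalomeronts in ducks. Size and location alone would be thin grounds for a caption, though, so the question is what else could look like this once the molecular results are accepted.

Haemoproteus is the most serious alternative, since it can also form large, walled stages containing cytomeres. PCR can miss one partner in a mixed infection, so its negative result would not settle the matter alone. Here, however, the genus-specific probe labels the bodies themselves, tying Leucocytozoon to the very structures being photographed. That also answers the possibility of unrelated protozoan cysts in a bird that merely happens to carry Leucocytozoon in its blood.

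Could the genus be right and the stage wrong? Hybridization does not identify a stage, so that rests on morphology. A cluster of small meronts might imitate one large body in a single plane, and a neighbouring nucleus might seem to lie inside it. Serial sections address both illusions by showing that each body occupies one host cell. The greatly enlarged host nucleus among numerous cytomeres is the characteristic arrangement of a Leucocytozoon megalomeront. Gametocytes also distort host nuclei, but they are much smaller and have no cytomeres.

What would staining the wall add? It might reveal collagen or other host components, which would matter in a study of how the capsule forms. The stage is not defined by wall composition, however, so neither a positive nor a negative stain would change the caption. It would consume sections and time without separating any remaining alternatives.

The general term would be accurate, but it would withhold the name from specimens displaying exactly the features that atlas readers need to learn. Such caution would suit bodies whose internal structure or generic identity was unresolved, and here both are established.

The student should take the second option and caption them as Leucocytozoon megalomeronts on the present evidence.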